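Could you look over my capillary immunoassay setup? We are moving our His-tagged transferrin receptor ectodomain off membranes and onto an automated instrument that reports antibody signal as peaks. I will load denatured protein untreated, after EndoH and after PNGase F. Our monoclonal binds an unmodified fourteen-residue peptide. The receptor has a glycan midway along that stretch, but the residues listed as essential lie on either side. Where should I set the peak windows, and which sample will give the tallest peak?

Allow for a flat trace from the PNGase F sample. You might expect it to give the tallest peak, since the glycoforms collapse together, but the enzyme also converts each glycosylated asparagine to aspartate. Your antibody would then face a new negative charge between its essential residues. Binding to the unmodified peptide does not show that it tolerates this, in a capillary or on a membrane.

1. Confirm that the central site is occupied in your material, and mark any others within or beside the full epitope.

2. Set the PNGase F window around the backbone mass, allowing for the instrument's sizing offset. Until you have demonstrated binding, sketch that peak dashed and label it "present, possibly undetected."

3. Give EndoH its own wide window. It leaves the asparagine with one sugar attached, so recognition may survive. Because it cuts only high-mannose and some hybrid glycans, mostly complex material will barely move, while mixed material can spread almost to backbone size. Check what your producer line makes.

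4. Run the same digests in a total-protein assay and in duplicate capillaries with anti-His. Include enzyme alone so you can identify the PNGase F peak, nominally near 35 kDa.

5. Read any flat trace against those controls. Shifted receptor in both controls means that the monoclonal has lost recognition. If total protein is present but both antibodies fail, check immobilization, your equivalent of transfer, and the detection reagents. If the receptor is missing everywhere, suspect sample loss.

6. Should you need the cause, compare binding to synthetic epitope peptides with asparagine or aspartate at the site.

The evidence for this failure is narrow, and the charge explanation is plausible but untested. Some antibodies improve after digestion, and distant epitopes or polyclonal sera are much less vulnerable. Validate yours before converting peak area into amount.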